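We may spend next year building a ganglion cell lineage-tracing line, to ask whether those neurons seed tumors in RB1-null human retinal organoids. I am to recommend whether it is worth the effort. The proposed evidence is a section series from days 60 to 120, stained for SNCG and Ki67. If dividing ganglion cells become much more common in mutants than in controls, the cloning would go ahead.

I expect that criterion to be met whether or not ganglion cells divide. The proliferating cone precursors in these mutants express SNCG, so SNCG+Ki67+ counts cannot demonstrate neuronal growth. In fact, the ganglion share falls by single-cell sequencing. We could spend a year tracing the wrong cells.

I therefore need a nuclear stain, SNCG, Ki67 and a cone marker on each section, read together in z-stacks. RXRγ is my first choice, though it is unproven for correcting counts. I'll check that it marks the tumor-like cells and spares control ganglion cells, with CRX or OTX2 as fallbacks.

Every cone-positive SNCG+ cell goes into a separate tally. The remainder are candidate neurons, and a further VSX2 panel will flag likely progenitors among those cycling. I'll compare numbers per organoid so that tumor bulk doesn't dilute the answer.

If an excess of cycling SNCG+ cells remains among those lacking both the cone marker and VSX2, I'll recommend building the line. If cones and likely progenitors account for it, I'll recommend tracing those populations instead.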